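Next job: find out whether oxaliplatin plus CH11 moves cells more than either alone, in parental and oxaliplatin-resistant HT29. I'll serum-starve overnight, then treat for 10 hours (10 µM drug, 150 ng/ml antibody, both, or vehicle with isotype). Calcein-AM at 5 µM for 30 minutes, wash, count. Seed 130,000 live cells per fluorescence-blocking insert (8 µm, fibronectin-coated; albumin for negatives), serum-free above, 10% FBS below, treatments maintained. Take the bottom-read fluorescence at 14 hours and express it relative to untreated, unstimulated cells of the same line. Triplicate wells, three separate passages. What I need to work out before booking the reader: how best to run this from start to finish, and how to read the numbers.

Let's follow the dye, since the reader measures fluorescence beneath the membrane. Could faster growth imitate migration? We label before seeding, so division only shares existing calcein between daughters. With just 14 hours and each line serving as its own reference, growth should contribute very little.

Calcein can also leak or be pumped out, possibly faster in resistant cells. A constant brightness difference cancels in our within-line ratio. Released dye can diffuse underneath and compress that ratio, but matched albumin inserts let us estimate this background.

What else do the treatments do? CH11 activates Fas, and oxaliplatin can sensitise cells to it, so dying cells could stop moving and lose dye. HT29 are fairly resistant to Fas alone, and counting live cells corrects for earlier losses. We would expect modest further death by 24 hours, chiefly in the parental combination. A 15% loss could explain a similarly small dip, but hardly a halving or a background-corrected rise.

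So we can run it as planned. We starve, treat, label, wash thoroughly, detach gently to single cells and seed 130,000, with treatments in both chambers. Alongside, we plate an aliquot of each suspension to check viability and cell-retained fluorescence at the endpoint. We clear bubbles and read from below at about 485/530 nm, immediately and at 14 hours with fixed gain, then confirm cells on the underside by microscopy. The final booking falls roughly 25 hours after treatment begins.

We subtract matched albumin readings and divide by the same line's vehicle-plus-isotype value, provided that it is clearly above background, adjusting for any treatment-related brightness difference. A value of 2 means roughly twice the fibronectin-dependent migration. The combination must exceed both single treatments across passages to answer yes. Between lines, these ratios compare responsiveness rather than absolute motility.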